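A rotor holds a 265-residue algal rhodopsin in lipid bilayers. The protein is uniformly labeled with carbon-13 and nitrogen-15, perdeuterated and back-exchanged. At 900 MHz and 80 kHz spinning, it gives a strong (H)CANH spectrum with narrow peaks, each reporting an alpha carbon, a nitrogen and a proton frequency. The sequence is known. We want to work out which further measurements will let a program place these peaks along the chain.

Most people would simply complete the six standard 3D spectra. Yet each peak ties just one carbon to an amide. If k amides coincide, their CA and CO shifts allow k! pairings, each suggesting different neighbors. Automation may then place only about a quarter of this chain.

Measuring both carbons together fixes the pairing, giving 4D (H)COCANH and (H)(CO)CACONH. Measuring neighboring nitrogens bypasses it, giving 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH. Therefore, schedule either pair alongside the six. Coverage may roughly double, though evidence is limited, so compare runs with and without the pair.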